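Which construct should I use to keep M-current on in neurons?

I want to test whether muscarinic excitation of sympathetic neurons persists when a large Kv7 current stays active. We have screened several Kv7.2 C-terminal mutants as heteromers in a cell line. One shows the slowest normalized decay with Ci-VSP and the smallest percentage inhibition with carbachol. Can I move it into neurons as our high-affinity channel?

Choosing now could give you a PIP2-starved channel that supplies less M-current than you started with. Resistance to both depletion treatments can coexist with an increased lipid requirement, possibly through slower exchange.

First record each candidate and matching wild type at +40 mV, with and without PIP5K to boost PIP2. Divide the boosted mean current density by the basal mean. Favor a resistant construct with healthy basal current and little enhancement. Drop one whose small current is fully rescued despite normal surface expression. This behavior is known from very few substitutions, so let those recordings decide.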